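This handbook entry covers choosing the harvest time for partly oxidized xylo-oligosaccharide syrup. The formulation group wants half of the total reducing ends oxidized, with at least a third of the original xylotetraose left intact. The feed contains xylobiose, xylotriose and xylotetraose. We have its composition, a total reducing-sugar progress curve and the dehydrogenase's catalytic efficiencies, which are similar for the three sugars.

Set the harvest time from measurements of each sugar in the mixture. Similar efficiencies suggest that half the xylotetraose will survive, but longer chains can disappear sooner under competition, and a total reducing-sugar curve will not reveal this. The evidence is largely semi-quantitative and comes from one enzyme, so check every new enzyme.

1. Prepare triplicates of each sugar alone and all three together. Use the production acceptor system, because preference may depend on conditions. Start with 5 mM of each sugar, 0.2 mM benzoquinone and a threefold excess of laccase activity in 10 mM ammonium acetate.
2. Add about 1 mU of dehydrogenase per micromole of sugar. The mixture gets three times as much of both enzymes, which keeps loading per reducing end comparable.
3. Sample at 1, 3, 7 and 24 hours, adjusting after a pilot. The partly converted samples matter most, because completion erases differences.
4. Quantify each sugar and acid by hydrophilic interaction chromatography with evaporative light scattering detection. Fit individual quadratic calibrations, since the response is nonlinear. Make acid standards by complete oxidation with oligosaccharide oxidase plus catalase. Avoid setting harvest times from uncalibrated mass spectra, which can overstate conversion.
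5. Confirm that sugar plus acid is conserved at each length, because hydrolases also remove xylotetraose.
6. Calculate S = ln(1 − fA)/ln(1 − fB), where f is fractional conversion, A is a longer sugar and B is xylobiose. Compare S with the kcat/KM ratio, allowing for both errors. Test added acids if it drifts, since simple competition keeps it constant.
7. If S is steady, predict each longer sugar's surviving fraction as (1 − fB)^S. Weight the conversions by feed mole fractions and find where they total one half.
8. Read that time from the progress curve and verify it on real feed. If less than a third of the xylotetraose survives, timing alone cannot meet both requirements.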